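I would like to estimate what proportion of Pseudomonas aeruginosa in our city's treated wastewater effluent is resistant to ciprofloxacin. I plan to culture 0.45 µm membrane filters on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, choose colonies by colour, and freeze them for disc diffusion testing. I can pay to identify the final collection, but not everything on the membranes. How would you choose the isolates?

Most people would pick blue or green colonies, but in treated effluent on this agar most of those are other organisms, and most P. aeruginosa are brown-tinged. Your resistance estimate would miss most of its target population.

Pick brown shades too. Restreak everything picked on the same agar, up to eight per plate, and incubate as before. Expect about a quarter to fail, nearly all of them other species. That lowers false positives from around a third to a tenth with little real loss. Identify the survivors, then freeze and test the confirmed P. aeruginosa.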